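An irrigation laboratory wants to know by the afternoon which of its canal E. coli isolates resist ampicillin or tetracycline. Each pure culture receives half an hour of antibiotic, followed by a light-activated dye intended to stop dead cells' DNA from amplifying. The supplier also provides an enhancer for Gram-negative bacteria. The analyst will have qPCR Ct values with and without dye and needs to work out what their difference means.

Most people would add enhancer throughout and equate delayed amplification with susceptibility. But if a fraction f of templates escapes dye, ideal doubling gives ΔCt = Ct(dye) − Ct(no dye) = −log₂f. Thus ΔCt measures dye access. Ampicillin plus enhancer can shrink f even in resistant cells, which drug-free live and heat-killed controls cannot show. Tetracycline without enhancer can leave f high in susceptible cells.

Therefore, expose known resistant and susceptible strains to each drug, with and without enhancer. Keep the condition where only susceptible cells shift beyond live controls. Expect only tetracycline to need enhancer, but evidence is limited, so verify by broth microdilution.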